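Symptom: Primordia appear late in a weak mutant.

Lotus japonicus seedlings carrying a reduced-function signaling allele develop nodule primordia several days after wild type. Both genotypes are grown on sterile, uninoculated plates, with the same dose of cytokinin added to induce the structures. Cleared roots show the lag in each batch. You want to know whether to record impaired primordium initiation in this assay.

Action: Record the delay as observed. In inoculated plants, a suboptimal rhizobial strain can make a weak allele look defective too early, and a highly compatible strain should be compared before naming the stage. These plates contain no rhizobia, so partner quality cannot explain the lag.

Count primordia per root at each harvest and compare genotypes as usual, allowing for plate and batch and checking the solvent-only controls. Conclude that the allele delays cytokinin-induced primordium formation at the dose tested.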